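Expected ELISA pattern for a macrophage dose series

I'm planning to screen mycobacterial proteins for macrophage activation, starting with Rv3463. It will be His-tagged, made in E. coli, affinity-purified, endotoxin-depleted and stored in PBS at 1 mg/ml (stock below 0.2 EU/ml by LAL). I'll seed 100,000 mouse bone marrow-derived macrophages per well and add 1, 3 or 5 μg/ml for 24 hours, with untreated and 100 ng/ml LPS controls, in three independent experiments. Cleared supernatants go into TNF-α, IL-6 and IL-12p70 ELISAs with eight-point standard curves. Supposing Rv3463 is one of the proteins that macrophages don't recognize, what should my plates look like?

We're making this protein in E. coli, so let's first ask whether leftover LPS could light up the plate. The stock contains under 0.2 EU/ml, and our top dose is a 200-fold dilution, leaving under 0.001 EU/ml. That is roughly 0.1 pg/ml, a millionth of the positive control. These macrophages generally need roughly tens to hundreds of pg/ml for appreciable cytokine release, so we have a margin of about a hundredfold or more.

Does LAL read this material fairly? It is calibrated on accessible LPS in water, and detergents with chelators, or strongly LPS-binding proteins, can hide endotoxin. We have a soluble protein in PBS, with nothing to suggest it conceals the roughly 99% needed to matter. A spike recovery would check for ordinary assay inhibition.

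LAL also misses bacterial lipoproteins, which stimulate TLR2. Affinity purification and endotoxin depletion will probably have reduced those too, so they would be worth investigating after a positive result, but give us little reason to predict one.

So if macrophages don't recognize Rv3463, we expect the 1, 3 and 5 μg/ml wells to look like untreated wells, with no dose trend in any of the three experiments. TNF-α and IL-6 should sit near or below the lowest standard, and IL-12p70 will probably be undetectable. The standards should grade normally, and LPS should give strong TNF-α and IL-6, roughly in the ng/ml range. Its IL-12p70 signal may be modest, which is normal without IFN-γ priming.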